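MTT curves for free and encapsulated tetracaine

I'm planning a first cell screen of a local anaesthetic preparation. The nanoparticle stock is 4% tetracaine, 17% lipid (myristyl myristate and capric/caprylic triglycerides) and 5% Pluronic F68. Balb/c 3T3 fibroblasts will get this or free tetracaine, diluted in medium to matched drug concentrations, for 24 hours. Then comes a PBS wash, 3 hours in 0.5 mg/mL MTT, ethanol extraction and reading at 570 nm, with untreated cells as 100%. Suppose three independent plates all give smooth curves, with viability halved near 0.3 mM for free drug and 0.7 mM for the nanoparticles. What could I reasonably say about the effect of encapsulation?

Let's imagine the apparent protection proves false, and ask what the untreated wells could have missed. They contain no carrier, so we start there. The stock is about 150 mM tetracaine, and 0.7 mM is roughly a 215-fold dilution, leaving 0.8 mg/mL lipid and 0.2 mg/mL Pluronic. These are mild materials, although that much lipid could cost some viability. But carrier toxicity would make the nanoparticles look worse, so it would lead us to understate the protection.

To manufacture protection, we need something that raises the signal, such as leftover particles scattering light or lipid enhancing formazan recovery. Near 0.7 mM, where free drug has probably removed most of the signal, that artefact would have to supply a large part of a half-maximal reading. We wash before adding MTT, these lipids are not reducing agents, and we extract into ethanol, so this is unlikely. Curves falling towards background at the highest particle doses would count further against it.

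Meanwhile, we have a simple explanation. Tetracaine is lipophilic, so the particles can hold some of it and lower the aqueous concentration that cells experience.

We can reasonably say that encapsulation reduces tetracaine's cytotoxicity in 3T3 cells over 24 hours, raising the MTT half-inhibitory concentration about 2.3-fold in terms of total drug. Lower free drug exposure is the likeliest reason. Drug-free particles would show how much of the remaining toxicity belongs to the carrier, while claims of sustained release or greater safety at equal anaesthesia would need their own measurements.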